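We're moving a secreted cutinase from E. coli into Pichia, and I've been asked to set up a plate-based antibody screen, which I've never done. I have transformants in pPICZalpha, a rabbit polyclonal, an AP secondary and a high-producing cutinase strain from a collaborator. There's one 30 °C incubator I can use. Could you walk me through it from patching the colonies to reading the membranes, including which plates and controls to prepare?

I'd grow patches on YPD, induce them on nitrocellulose over methanol agar, and stain the membrane like a Western. Allow four to five days.

1. Prepare YPD with 100 µg/mL Zeocin for maintaining transformants, plain YPD for growth, and BMMY agar for induction (1% yeast extract, 2% peptone, 1.34% YNB, 100 mM potassium phosphate pH 6, 0.4 mg/L biotin, 2% agar and 0.5% methanol, added after cooling).
2. Patch about 50 streak-purified clones per plate in matching grids on Zeocin and plain YPD. On every plain plate, include the collaborator's strain and an empty-vector strain or the parent. Check that the collaborator's strain is Pichia and expresses on methanol. Grow for one to two days at 30 °C.
3. Press on a pencil-marked nitrocellulose disc, lift it and lay it cells up on BMMY without bubbles. Put a duplicate on YPD as the uninduced control, and induce a spare for staining without primary. Don't substitute methanol-free BMMY for the YPD. A high producer can stain fully on it, probably because slight AOX1 expression saturates the stain. Glucose should reduce this, but rely on the empty-vector strain or parent as your negative.
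4. Incubate inverted overnight, with 100 µL methanol in each BMMY lid. Methanol vapor travels, so keep induced and uninduced plates in separate roomy, closed boxes in your incubator.
5. Photograph the growth, then wash off all cells with TBST. Block for an hour in 5% milk in TBST.
6. Incubate for an hour in primary at its Western dilution (or try 1:2,000), then an hour in secondary at about 1:5,000. Wash four times for five minutes after each, rocking the membranes separately.
7. Develop in BCIP/NBT and stop in water when the transformants show color and the negative is still pale, usually within two to ten minutes. The high producer may appear within seconds.

Pick six to ten clones that are dark for their patch size and confirm them in liquid culture by SDS-PAGE and p-nitrophenyl butyrate assay. If all transformants are equally dark, shorten capture to a few hours. Less methanol (try 0.05 to 0.3%, with none in the lid) may help separate weak secretors, but strong ones can stay dark at any dose. If the parent stains only with primary, preadsorb the serum with parent lysate. A controls-only trial first will settle your dilutions and timing.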